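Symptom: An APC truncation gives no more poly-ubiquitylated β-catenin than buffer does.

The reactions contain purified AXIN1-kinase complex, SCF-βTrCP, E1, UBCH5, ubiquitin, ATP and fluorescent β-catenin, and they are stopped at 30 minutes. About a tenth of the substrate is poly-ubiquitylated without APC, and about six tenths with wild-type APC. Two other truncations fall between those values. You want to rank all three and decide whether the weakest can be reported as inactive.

Assessment: A partly active truncation can look dead when the AXIN1-kinase complex converts much of the substrate unaided. A baseline of one half, for example, caps stimulation at twofold, and partial GSK3 inhibition is then useful for widening the comparison. Here the baseline is only a tenth. Wild type already stimulates about sixfold with substrate left over, so keep your conditions and take the weak lane at face value, subject to replication.

Procedure:

1. Prepare one master mix at your present concentrations. Divide it among wild-type APC, the three truncations and a no-APC reference, using equal molar amounts of APC and matched storage buffer.
2. Prepare a separate negative control with kinase-dead GSK3β or without the AXIN1-kinase complex.
3. Start with ATP, and stop samples at 30 and 60 minutes.
4. Scan the gel in the β-catenin channel. The ubiquitin channel also contains free chains and modified APC.
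5. Draw a boundary just above the mono- and di-ubiquitylated bands. Divide the signal above it by the whole lane's signal to obtain f. Include short chains, because active APC modifies more molecules while shortening their chains.
6. Score each truncation at 30 minutes as [f(variant) − f(no APC)]/[f(wild type) − f(no APC)].
7. Complete three independent experiments, and group variants with overlapping scores into tiers.
8. Confirm that the order holds at 60 minutes and that a phosphodegron immunoblot follows the ubiquitylation pattern.

Interpretation: If the weakest truncation stays near zero, report that it gives no detectable stimulation in this assay. The other two can be reported as partly active if their scores hold. Restrict these claims to the purified system, since defects that depend on other cellular factors will not appear in it.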